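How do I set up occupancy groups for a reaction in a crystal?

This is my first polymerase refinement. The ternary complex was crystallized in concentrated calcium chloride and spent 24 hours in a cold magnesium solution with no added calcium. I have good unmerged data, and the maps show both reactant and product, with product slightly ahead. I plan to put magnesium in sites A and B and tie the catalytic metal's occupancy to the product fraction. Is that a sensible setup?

Best answer: Keep those occupancies separate, and allow for calcium in site A. Even after a soak like yours, that site can be around 70-80% calcium. Product is a running total of everything that reacted, whereas metal occupancy is a snapshot at freezing, so a mostly reacted crystal can have mostly calcium there. Even pure magnesium at B offers no assurance, possibly because that metal travels in and out with the nucleotide.

Begin by listing the cations in every solution the crystal touched. Given your growth conditions, build A as two alternatives, with 70% calcium and 30% magnesium. Cap their combined occupancy at one and keep their B-factors similar to those of the surrounding ligands. Let B and the reactant/product pair refine independently of A. Then try an even split and a reversed split to confirm convergence.

Next, account for the electrons. Magnesium and sodium ions each have 10 and calcium has 18, so your planned magnesium could fall about six short even at full occupancy. Watch for a positive difference peak or a B-factor well below its neighbors. As a cross-check, model only calcium and convert its refined occupancy p using calcium fraction ≈ (18p − 10)/8. This assumes a filled site. A p of 0.87 would mean about 70% calcium, while 0.56 would mean essentially none.

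Then loosen the distance restraints. Magnesium sits roughly 2.1 Å from oxygen, calcium and sodium both sit at 2.3-2.5 Å, and mixtures fall between. Long bonds alone are therefore no proof of sodium.

Finally, use your unmerged data to make an anomalous difference map. A peak at A supports calcium, particularly at longer wavelengths. A blank means something only when phosphorus or sulfur peaks appear.

Quote the fractions as estimates. The 70-80% range is thinly supported, and another enzyme, a warmer soak, or less calcium may allow full exchange. If you need pure magnesium, verify exchange directly or crystallize without calcium.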